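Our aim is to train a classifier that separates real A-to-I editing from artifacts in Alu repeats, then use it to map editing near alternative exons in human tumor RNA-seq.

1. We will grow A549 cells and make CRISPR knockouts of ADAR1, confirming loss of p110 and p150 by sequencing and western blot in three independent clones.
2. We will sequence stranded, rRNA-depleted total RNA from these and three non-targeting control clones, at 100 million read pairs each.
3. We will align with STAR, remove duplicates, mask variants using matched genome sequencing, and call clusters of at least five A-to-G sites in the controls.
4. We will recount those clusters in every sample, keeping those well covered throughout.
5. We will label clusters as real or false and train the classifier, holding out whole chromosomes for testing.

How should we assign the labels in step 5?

The obvious rule is to call a cluster real if it disappears in the knockouts and false if it persists, and I need to check those two halves separately.

Disappearance looks convincing. Losing ADAR1 can induce interferon responses and alter expression, so a cluster might vanish simply because its transcript does, but step 4 requires coverage throughout. Clones carry their own variants, but matched genome sequencing masks those, and three independent knockouts make a clonal accident unlikely. Residual p150 is addressed by confirming loss of both isoforms. I am comfortable treating reproducible loss as evidence of editing.

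Persistence is harder to read. A mapping error should survive the knockout, but so should editing by ADAR2, which these cells can still make. ADAR1 does most Alu editing, yet ADAR2 can act on the same duplexes and may gain access when its competitor is gone. Even if ADAR2 is scarce in A549, clusters of five A-to-G sites in stranded, variant-masked Alu reads should already be overwhelmingly real. True artifacts will be few, so a little remaining editing could account for a sizeable share of the supposed negatives, although results differ between labs on how much Alu editing ADAR2 sustains without ADAR1.

The classifier could then partly learn which enzyme edits a sequence. That matters here because ADAR2 acts on nuclear pre-mRNA, including duplexes near exons, and its activity varies among tumors. Holding out chromosomes would not expose the mistake, since the test labels would contain it too. I am sure that persistence alone cannot establish an artifact, though I cannot tell how many clusters would be mislabelled.

I could take negatives from other mismatch types, but their error patterns need not resemble those of false A-to-G calls. Removing the remaining enzyme gives a more direct answer, and ADAR3 needs no attention because it is catalytically inactive.

I would therefore knock out ADAR2 in the three ADAR1-null clones and sequence them with the same coverage requirement. Label clusters real when they reproduce in controls and fall to background in either the single or double knockouts. Label them false when they persist at about control levels in all the double knockouts, and leave intermediate or inconsistent cases out of training.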